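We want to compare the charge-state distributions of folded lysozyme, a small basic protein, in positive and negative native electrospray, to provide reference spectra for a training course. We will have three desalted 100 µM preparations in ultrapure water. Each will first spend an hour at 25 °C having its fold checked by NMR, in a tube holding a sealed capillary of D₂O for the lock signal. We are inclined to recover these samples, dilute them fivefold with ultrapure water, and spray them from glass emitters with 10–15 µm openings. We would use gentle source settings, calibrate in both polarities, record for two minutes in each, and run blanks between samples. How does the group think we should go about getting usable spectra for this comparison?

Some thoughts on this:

Recovering an NMR sample would matter if the protein had touched D₂O, since lysozyme has roughly 250 exchangeable hydrogens and partial deuteration would shift and broaden its peaks. Here the lock solvent is sealed in its own capillary, so no deuterium reaches the protein. An hour at 25 °C is also harmless to a fold held by four disulfides, and the measurement consumes nothing.

The tube wall could retain some of this positively charged protein and contribute a little sodium. Half a milliliter at 100 µM would contain about 700 µg, whereas a monolayer on several square centimeters of glass holds only a few micrograms. Fivefold dilution therefore still gives close to 20 µM, ample for electrospray. Brief contact with clean glass should release little salt, and minor sodium adducts would remain assignable to their charge states.

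At the emitter, the high surface tension of water raises the voltage needed to spray, which risks electrical discharge, especially in negative mode. That voltage falls roughly with the square root of tip radius, however. For a 10–15 µm opening a few millimeters from the inlet, onset should be around 1 to 1.5 kV, which normally leaves room for stable spraying before discharge becomes troublesome.

Unbuffered water can also drift in pH through electrode reactions, in opposite directions for the two polarities. The recordings last only two minutes, and lysozyme stays folded at room temperature from about pH 2 to beyond 10, so unfolding is unlikely. Its positive charge in solution does not prevent anion formation, because the final charge is set largely as the droplets evaporate. A weaker negative signal at somewhat lower charge would be a legitimate part of the comparison.

The proposed procedure is very likely to give usable reference spectra, with a narrow group of low charge states in each polarity. Recover the three samples, dilute them in water and spray them as intended.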